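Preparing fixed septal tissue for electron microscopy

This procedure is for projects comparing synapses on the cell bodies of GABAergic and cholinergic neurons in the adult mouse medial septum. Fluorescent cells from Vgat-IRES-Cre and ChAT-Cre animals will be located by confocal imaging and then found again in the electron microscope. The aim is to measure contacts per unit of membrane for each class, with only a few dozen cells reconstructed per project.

Fluorescence appears when Cre permanently switches on a reporter, at any age in a cross but only after injection with virus. A glowing adult cell therefore need not belong to the driver's class.

1. Label Vgat-IRES-Cre mice with Cre-dependent AAV as adults. A cross can also mark most cholinergic neurons, which virus largely avoids. This is known only from a ZsGreen reporter in the horizontal diagonal band and ventral pallidum/substantia innominata, so treat septal labeling as unverified until stained.
2. Use either route for ChAT-Cre, since their specificity is usually similar. Discard cross animals with plainly ectopic expression, which occurs occasionally.
3. Incubate 40 µm septal sections from age-matched mice overnight in goat anti-ChAT (AB144, 1:2,000). Other laboratories' results are mixed, so our own counts decide.
4. Divide double-positive cells by all labeled cells to assess identity. Expect a small fraction for Vgat virus. Require about 90% or higher for ChAT-Cre, changing route and restaining below that.
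5. Perfuse four weeks after injection to allow expression, and embed tissue from the injected Vgat mice and the ChAT preparation that passed.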